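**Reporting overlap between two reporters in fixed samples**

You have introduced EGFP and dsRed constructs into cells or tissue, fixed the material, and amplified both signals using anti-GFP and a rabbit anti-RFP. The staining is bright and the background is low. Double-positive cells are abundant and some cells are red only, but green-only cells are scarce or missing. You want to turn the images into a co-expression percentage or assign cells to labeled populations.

The telling detail is the missing green-only class in a sample stained with rabbit anti-RFP. Some of these antibodies also detect EGFP, turning EGFP-only cells double-positive while leaving dsRed-only cells red. Real co-expression can look identical, so neither clean background nor red-only cells validate the count.

**Diagnose**

1. Process an EGFP-only sample and a dsRed-only sample with your exact fixation, complete antibody panel and acquisition settings. The EGFP-only sample is the essential one, since untransfected material contains no EGFP to reveal the fault.
2. Quantify its red signal over the full range of green brightness.
3. If it is red, withhold the anti-RFP primary. Signal that goes away points to that antibody. Signal that survives points to secondary binding, bleed-through or autofluorescence.

**Fix**

4. Swap a cross-reacting anti-RFP for another and retest both samples. Alternatively, record native dsRed in spare material without anti-RFP, allowing for missed dim cells. Use a far-red secondary when comparing stain with native fluorescence, as red secondaries share dsRed's channel.
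5. Derive thresholds from the controls and count again. EGFP-only cells must fall below the red threshold, and dsRed-only cells must still clear it.

**Assess existing data**

Estimate true co-expression as (f − c)/(1 − c), where f and c are the fractions of green cells called red in the experiment and the EGFP-only control, respectively. This requires matched EGFP levels and complete dsRed detection. Restain if c approaches one, because small errors then swamp the answer.

If each cell can carry only one reporter, as when populations are transfected separately and mixed, you can keep the antibody. Assign all green cells to EGFP and red-only cells to dsRed. This shortcut cannot measure co-expression after joint delivery.

**Scope**

The problem is known qualitatively from one antibody in cell culture, and its prevalence and strength in sections are unknown. Antibodies already validated under your conditions need no further action.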